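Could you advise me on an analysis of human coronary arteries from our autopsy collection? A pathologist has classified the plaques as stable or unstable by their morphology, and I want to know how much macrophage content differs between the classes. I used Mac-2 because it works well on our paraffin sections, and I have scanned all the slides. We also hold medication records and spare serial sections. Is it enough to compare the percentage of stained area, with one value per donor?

Add CD68 before you compare anything. Mac-2 marks the galectin-3-positive subset of macrophages, which dwindles as plaques advance. Expect it to overlook a substantial share, especially in unstable lesions. Your comparison could therefore understate the difference or point the wrong way.

1. Stain three to five spare sections per donor for CD68 and galectin-3, with a nuclear counterstain. Make CD68 over the whole plaque your main outcome.
2. Divide the double-positive count by the total CD68-positive count for each donor. Present this fraction, f, as a separate phenotypic result.
3. Check that the unstable-to-stable CD68 ratio is roughly the Mac-2 ratio multiplied by f(stable)/f(unstable). Measure f yourself, because existing estimates rest on small samples and may shift with antibody and threshold.
4. Look at statin use in each class. Statins and cholesterol withdrawal raise f in animals, so medication might affect it in your donors.
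5. Examine overlap with smooth muscle actin. Smooth muscle cells can gain CD68 and also lose actin, so staining alone will not prove where a cell came from.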